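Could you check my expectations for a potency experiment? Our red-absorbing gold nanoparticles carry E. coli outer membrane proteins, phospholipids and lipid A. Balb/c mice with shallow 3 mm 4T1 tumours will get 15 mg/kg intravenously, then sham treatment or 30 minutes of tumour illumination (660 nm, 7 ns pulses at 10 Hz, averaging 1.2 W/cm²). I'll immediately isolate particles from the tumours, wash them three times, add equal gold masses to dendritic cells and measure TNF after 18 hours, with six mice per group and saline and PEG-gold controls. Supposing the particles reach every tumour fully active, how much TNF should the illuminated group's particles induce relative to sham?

Gold turns absorbed light into heat within picoseconds, so with short pulses the particle's surface can get far hotter than the surrounding tissue. Your 1.2 W/cm² at 10 Hz means 120 mJ/cm² per pulse, or about 17 MW/cm² during those 7 ns, repeated 18,000 times.

Is that enough to hurt the coat? For red-absorbing particles tens of nanometres across, I'd roughly estimate temperature jumps of hundreds of degrees, enough to form vapour bubbles and possibly reshape the gold. Tissue won't offer much protection, since 660 nm light falls only severalfold across a shallow 3 mm tumour. The coat sits directly on that hot surface, so I'd expect proteins to denature and lipids to be shed. Lipid A tolerates ordinary heating well, but even if it comes off intact, your three washes will discard it. Matching gold mass then gives the dendritic cells less stimulant per well.

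So I expect substantially less TNF from the illuminated group's particles than from sham, possibly approaching PEG-gold if stripping is extensive. The exact drop needs measuring, and it wouldn't necessarily mean less stimulation inside the tumour, where shed material could still act.

Before using mice, I'd illuminate particles in a tube and test both washed pellet and supernatant for TNF induction. If you want warming with the coat preserved, use continuous-wave light at the same average power and monitor tumour temperature.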